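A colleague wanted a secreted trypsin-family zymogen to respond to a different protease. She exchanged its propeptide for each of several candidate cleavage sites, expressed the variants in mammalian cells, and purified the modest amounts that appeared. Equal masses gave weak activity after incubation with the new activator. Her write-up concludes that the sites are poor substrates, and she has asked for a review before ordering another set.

Most people would start with the same exchange, because the old propeptide seems to have no job left. However, it can determine how much activatable enzyme the cells deliver. Without trypsinogen's acidic, enterokinase-cleavable segment, expression can fall, and activity after activation can be severalfold lower or undetectable. Loading equal masses does not correct for this. With both yield and activity low, she should retest her existing sites as follows.

1. Build each as signal peptide, acidic propeptide, candidate site and mature enzyme. Keep the whole native propeptide for trypsinogen, or add the acidic segment for a relative. The new cut must expose the exact mature N-terminus, thereby removing everything upstream.
2. Place any purification tag at the C-terminus.
3. Run the old and rebuilt versions side by side, recording yield separately from activity per milligram. Reject no site before this comparison.
4. Follow activation over time with and without activator, and choose an incubation on the plateau. Trypsin may need a few hours and granzyme B about a day. Weak activity should not be assumed to mean self-digestion, as both can stay active for weeks at 37°C, with 1 mM calcium for trypsin.
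5. Calculate the signal window as activated Vmax divided by untreated Vmax. A working construct may give tens to around a hundred, with little shift in Km.
6. Check propeptide loss on an immunoblot, and locate the cut by N-terminal sequencing.
7. Challenge the construct with other proteases her samples may hold, since an upstream cut may also activate it.

Enterokinase still activates this design, which rules out samples containing it. If her activator is prostate-specific antigen, serum inhibitors may block it. Support for the design extends only to two enzymes, one site and one host, so step 3 is also her test of whether it helps here.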